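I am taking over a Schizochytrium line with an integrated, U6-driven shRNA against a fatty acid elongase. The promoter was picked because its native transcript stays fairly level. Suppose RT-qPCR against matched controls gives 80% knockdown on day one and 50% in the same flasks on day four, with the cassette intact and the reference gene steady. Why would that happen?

What separates those readings is culture age. Knockdown can fade within a Schizochytrium run despite an intact cassette. The likely reason is that there is no RNA-dependent RNA polymerase (RdRP) to amplify silencing, though hairpin output or the silencing machinery might instead decline as lipid accumulates.

Either way, I'll assay three independent transformants at 24, 60 and 96 h against age-matched controls without shRNA, and quote the late value for production. If that is too weak, I'll try co-expressing fission yeast RdRP, which can steady silencing, comparing knockdown, growth and titer with and without it.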